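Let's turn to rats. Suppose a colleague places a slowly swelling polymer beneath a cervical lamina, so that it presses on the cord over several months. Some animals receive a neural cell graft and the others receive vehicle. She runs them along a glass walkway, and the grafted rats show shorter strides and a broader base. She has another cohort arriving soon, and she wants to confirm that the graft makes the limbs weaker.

What catches a spinal researcher's eye is that both the compression and the graft sit beside circuits that process pain. The graft could spare movement and also make the paws tender. A rat protecting tender paws may take small, wide steps, so the more capable group could finish last on the walkway.

What should she do with the new cohort? First, give each treatment matched shams, and test everyone's sensation and gait before surgery and every two weeks. After an hour's settling, she touches each paw ten times with a von Frey filament. Mice get 0.4 g; she must choose a force that healthy rats rarely respond to. Animals withdrawing more than twice at baseline stay out of the pain analysis. She also averages three tail flick latencies, since heat differences can emerge weeks earlier.

Second, and this matters most, she measures what the animals can do at the endpoint. Water takes the load off their feet. She films them at 25–30°C and divides distance by time, keeping only unbroken swims that miss the walls.

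Third comes the rotarod. The mouse schedule, which she should pilot in rats, is 30 slow minutes daily for five days, then the mean of three runs from 3.5 to 35 rpm, stopping at 500 seconds. Why only at the end? All that practice might be physiotherapy, although this is unproven. If the shams all last the full time, she compares their swimming.

Fourth, weak rats may simply withdraw less. If she can, she stimulates the sural nerve under anesthesia at rising currents and compares both thresholds and amplitudes of lumbar dorsal horn field potentials.

Finally, she ranks capacity by swimming and rotarod against shams, reporting pain and gait separately. Better performance with greater sensitivity points to guarding, while poorer performance supports weakness. This rests on sparse mouse evidence, so she should repeat the walk under a non-sedating analgesic.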